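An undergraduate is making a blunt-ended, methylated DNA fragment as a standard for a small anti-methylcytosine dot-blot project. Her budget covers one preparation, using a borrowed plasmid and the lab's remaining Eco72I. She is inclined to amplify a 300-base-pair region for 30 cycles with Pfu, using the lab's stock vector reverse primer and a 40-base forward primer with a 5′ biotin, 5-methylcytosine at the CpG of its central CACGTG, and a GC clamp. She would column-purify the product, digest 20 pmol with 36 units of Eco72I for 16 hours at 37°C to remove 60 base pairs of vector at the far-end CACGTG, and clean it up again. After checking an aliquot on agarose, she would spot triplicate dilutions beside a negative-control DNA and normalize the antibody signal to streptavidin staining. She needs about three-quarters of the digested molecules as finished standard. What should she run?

The plan depends on methylation protecting the forward CACGTG while Eco72I cuts the distant one. However, only the primer carries 5-methylcytosine. Pfu builds the opposite strand with ordinary dCTP, so the site will be hemimethylated in essentially every product molecule. An enzyme blocked by methylation on both strands may merely be slowed by methylation on one. How well Eco72I discriminates here is uncertain, and sixteen hours gives slow cleavage time to accumulate.

A cut there would release about 20 base pairs carrying both the biotin and the methylcytosine, which the second cleanup would largely discard. The remaining unlabeled fragment, about 220 base pairs, could easily pass for the intended 240 on agarose. Streptavidin normalization could also conceal the loss, since both signals would fall together.

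A gentler digest is not a dependable remedy. Twenty picomoles is about four micrograms of DNA, with far more sites per microgram than a typical unit-definition substrate, so 36 units is less excessive than it looks. Cutting back risks leaving the vector end attached, and one preparation leaves little room to find conditions that give three-quarters correct product. The other concerns are minor: Pfu leaves blunt ends and copies through methylcytosine, while thirty cycles cannot dilute a modification supplied by every forward primer. The digest serves only to define an end, which a primer can do for a few dollars.

She should replace the stock reverse primer with an unmodified one whose 5′ end matches the intended cut, beginning with the GTG of the far site and continuing about 20 bases into the retained sequence on the bottom strand. Amplification with Pfu and the same modified forward primer then gives the blunt, biotinylated 240-base-pair standard directly, ready for column purification, the gel check and spotting, with no Eco72I step.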